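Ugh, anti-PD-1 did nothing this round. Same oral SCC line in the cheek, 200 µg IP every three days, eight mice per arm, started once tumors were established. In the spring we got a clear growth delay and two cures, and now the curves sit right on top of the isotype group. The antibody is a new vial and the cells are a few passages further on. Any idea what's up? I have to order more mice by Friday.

My best bet is that the tumors were larger or growing faster this time, so compare start days, starting volumes and isotype curves with spring's. Cheek caliper readings near 100 mm³ can be mostly normal tissue, so matching baselines may hide different burdens, and spring's cures may have had little tumor.

1. If they started larger or later, treat earlier, at spring's day after implantation or a CT-confirmed size.
2. If they grew faster, suspect cell drift. Thaw spring-passage stock and test for mycoplasma.
3. If both match, suspect the antibody. Check clone, concentration (redo the dilution) and storage, and replace it if doubtful.
4. If the mouse vendor, sex or age changed, return to spring's, since these can shift responses.

Order spring-matched mice by Friday and thaw cells now. About 40 covers early and current cells, each with isotype or anti-PD-1, plus an early-cell arm on a different antibody lot, at eight per arm. That separates cells from antibody in one round.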